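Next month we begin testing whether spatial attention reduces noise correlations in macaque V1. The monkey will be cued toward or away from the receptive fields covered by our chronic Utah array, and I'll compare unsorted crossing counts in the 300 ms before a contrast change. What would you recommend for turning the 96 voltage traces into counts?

Keep the continuous traces and whiten across channels before thresholding. Otherwise, many crossings on V1 Utah arrays coincide within ±0.5 ms between electrodes, and correlations are broadly higher. Whitening strips out most coincidences, with little change to most channels' rates or waveforms.

High-pass at 300 Hz and subtract the across-channel median to get X. Using its covariance EΛEᵀ, calculate W = EΛ^(−1/2)Eᵀ, regularizing vanishingly small eigenvalues. Flag 3σ events in WX, rebuild W from X without them, and apply it throughout. For both attention conditions, count crossings at 6σ of the whitened background.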